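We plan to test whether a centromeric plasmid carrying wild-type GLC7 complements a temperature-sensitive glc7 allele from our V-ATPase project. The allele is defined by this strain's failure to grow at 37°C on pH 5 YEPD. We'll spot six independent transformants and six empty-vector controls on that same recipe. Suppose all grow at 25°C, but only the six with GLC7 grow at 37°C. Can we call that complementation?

Reversion is the obvious worry, but it wouldn't plausibly arise in all six transformants and none of the controls.

Whenever growth is taken as evidence of rescue, it's worth asking whether the plate could be responsible. A mutant characterised on one medium can lose its defect on another. In particular, glc7-12 and rsp5-1 fail at 37°C on unbuffered YEPD but, for reasons unknown, grow at pH 5, where adding a vma deletion makes growth very poor.

To mislead you, though, that effect needs a difference between the medium on which the defect was established and the one used for the test. You have none. Your allele is defined by failure on this very recipe, and the empty-vector spots would show it failing again. You can call that result complementation, and run the experiment as planned.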